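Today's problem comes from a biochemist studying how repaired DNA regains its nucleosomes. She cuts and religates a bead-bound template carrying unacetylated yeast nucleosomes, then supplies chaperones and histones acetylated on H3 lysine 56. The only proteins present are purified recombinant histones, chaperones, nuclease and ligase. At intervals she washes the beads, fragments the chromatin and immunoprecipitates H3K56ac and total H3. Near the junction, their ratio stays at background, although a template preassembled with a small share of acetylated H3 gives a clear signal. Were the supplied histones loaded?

Numbers like these arise from two opposing processes: marked histones arrive on the DNA, and the mark is lost from it. The antibody reports whatever remains at the moment of sampling.

In living budding yeast, the loss can dominate. Sirtuins seem to deacetylate K56 so soon after deposition at a repaired break that the ratio barely moves, and you would add nicotinamide before interpreting a level trace.

Now look at what is in her tube. Every protein is accounted for, and none is a deacetylase. An acetylated histone that lands on this template stays acetylated, and an inhibitor would have nothing to act on.

She can therefore read the result in the ordinary way. She divides H3K56ac recovery by H3 recovery, each relative to input, and compares every sample with the starting one. Her preassembled template shows that modest incorporation would be visible. Since the ratio stays at background, little or none of the supplied H3 was loaded near the junction. Her next job is to check the activity of her chaperones.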